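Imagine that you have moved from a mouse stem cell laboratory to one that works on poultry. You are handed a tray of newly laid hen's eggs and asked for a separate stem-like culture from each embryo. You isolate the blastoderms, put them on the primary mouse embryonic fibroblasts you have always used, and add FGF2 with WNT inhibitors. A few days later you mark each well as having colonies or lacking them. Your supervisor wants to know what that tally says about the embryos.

Each mark in your tally arises from three things acting together: an embryo, a medium and the living cells underneath. It is tempting to blame a negative well on the embryo. Yet in this medium, primary fibroblasts lose about nine chicken embryos in ten to differentiation. Put such embryos on STO, an established mouse fibroblast line, and most give colonies. We do not know why.

So change the feeder first. Arrest STO with mitomycin C, 10 µg/mL for two hours, wash, and lay it on gelatin the day before. Give each dispersed area pellucida its own well, with IWR-1 and XAV-939 together and FGF2 at 4 ng/mL. Feed every day and split onto new STO after two or three days.

Could you just enrich the medium instead? No, because paired inhibitors cannot rescue the wrong feeder, and mammalian doses of FGF2 make passaging worse.

Remember two cautions. You are getting cells that last several passages. And the evidence covers just one breed in one laboratory, so try both feeders on spare eggs yourself.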